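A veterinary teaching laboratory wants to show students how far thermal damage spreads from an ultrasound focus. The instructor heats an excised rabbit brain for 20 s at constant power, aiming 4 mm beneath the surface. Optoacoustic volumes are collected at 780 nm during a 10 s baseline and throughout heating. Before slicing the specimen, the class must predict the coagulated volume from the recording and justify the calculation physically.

Count tissue as coagulated where its heating curve is interrupted, even if its neighbors end up brighter.

To see why, write S ∝ ΓμΦ, the product of Grüneisen parameter, absorption and fluence. With unchanged optics and baseline median B, (S − B)/B equals ΔΓ/Γ₀, which is roughly proportional to warming. Constant power competing with heat loss then gives approximately A(1 − exp(−t/τ)). Coagulation adds scattering, probably lowering Φ. Once that loss outpaces the growth in Γ, the signal reverses, so the central downturn marks probable onset and final brightness misleads.

Heating roughly follows the focal ellipsoid. Therefore average in 0.25–0.5 mm shells of r = √(x² + y² + (z/h)²), for beam axis z and axial-to-lateral width ratio h, dropping voxels that fall from the beginning. Fit only power-on frames. Shells whose rise exceeds noise and then breaks off, with R² < 0.95, count as lesioned. The outermost one's two radii, inserted into (4/3)πhr³, give the predicted range.

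Results elsewhere disagree, so test the reversal and cutoff against stained sections, and confirm that unheated tissue stays constant.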